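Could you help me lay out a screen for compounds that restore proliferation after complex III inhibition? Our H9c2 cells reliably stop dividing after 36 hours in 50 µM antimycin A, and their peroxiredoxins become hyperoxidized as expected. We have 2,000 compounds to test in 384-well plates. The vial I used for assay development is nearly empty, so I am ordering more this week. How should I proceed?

Save that vial, because your replacement may give nearly normal growth with the same hyperoxidation, leaving nothing to rescue. Even at saturating doses, reproducible H9c2 arrest can be peculiar to one lot. Before screening, titrate the old material and two new lots, covering at least two suppliers, alongside vehicle. Seed low enough to avoid confluence, count nuclei and compare each lot's doublings separately. Proceed only if all arrest growth where oxygen consumption is blocked, ideally with myxothiazol agreeing. Otherwise, your hits might merely counteract something particular to one preparation.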